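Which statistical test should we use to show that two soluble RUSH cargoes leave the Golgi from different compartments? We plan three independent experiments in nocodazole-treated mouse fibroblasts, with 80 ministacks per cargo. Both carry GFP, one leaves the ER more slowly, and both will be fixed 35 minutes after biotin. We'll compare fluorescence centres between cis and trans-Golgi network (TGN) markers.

**Best answer:** Each value entering your test is already a weighted average of subpopulations. A big shift in one gets scaled down by however much material hasn't shifted. That is why remodelling of the few protein complexes bound to Akt disappears in a pulldown of all the complexes.

Your unshifted material is cargo just entering the stack, and the slower protein probably has more of it. Both could exit through the TGN, yet differ reproducibly in mean position. You would mistake a difference in timing for a difference in route.

A trans-Golgi reading at 35 minutes doesn't exclude concentration in the TGN. Support comes mostly from HeLa cells and isn't consistent across labs, so check your fibroblasts before choosing statistics. Follow each cargo for an hour or more, until its own ER pool empties. Get immunogold distributions from more than 15 stacks at 35 minutes, and assay furin cleavage of secreted reporters as supporting evidence of TGN passage. Then compare late positions, treating each experiment as one replicate.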